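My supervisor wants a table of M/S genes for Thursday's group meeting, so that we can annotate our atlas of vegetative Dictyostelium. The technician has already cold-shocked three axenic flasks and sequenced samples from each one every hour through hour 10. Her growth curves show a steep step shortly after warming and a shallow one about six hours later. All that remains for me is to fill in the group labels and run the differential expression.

The labels decide everything here. The steep step tempts me, but that first division poorly reflects normal M/S expression, and growth transcripts are peaking as it finishes. M/S messages accumulate ahead of the shallow step, so an early-versus-late comparison could swap the phases.

I'll label hours 5–7 "M/S" and hour 3 "G2", leaving 0–2 unused. My table gets genes that peak within 5–7 and are significantly above hour 3. Because these timings are only lightly supported, I'll first check when the markers of our atlas's cytokinesis cluster peak in her flasks.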